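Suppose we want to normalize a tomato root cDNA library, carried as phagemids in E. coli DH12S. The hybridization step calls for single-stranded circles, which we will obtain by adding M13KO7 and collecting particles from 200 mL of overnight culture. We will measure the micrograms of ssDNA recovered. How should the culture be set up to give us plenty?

Yield rises with cell density at infection, flattening near OD600 0.6. My own suspicion is that helper replicates too poorly to sustain production as cells divide. Since later growth does not compensate, infecting at 0.1 costs several-fold, and subsequent dilution can cost everything. It follows that both volume and density should be reached first.

Other laboratories report mixed outcomes, so compare thin, dense and diluted infections in small cultures. If the pattern holds, grow all 200 mL to 0.6, add 3 × 10¹¹ plaque-forming units (more gains nothing), select, and incubate overnight undiluted.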